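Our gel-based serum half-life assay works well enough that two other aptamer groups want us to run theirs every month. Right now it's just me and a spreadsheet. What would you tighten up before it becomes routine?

I'd start by putting the same reference aptamer in every run and reserving a year's supply of at least three separate human sera, all in single-use aliquots. Test in each, since half-lives can differ over tenfold between sera. A mild one can hide differences, while a reactive one can make a useful aptamer look poor. The reference tells you whether an odd result comes from the sample or the assay. Ideally, use a clinically validated one with similar chemistry and matching PEG status, such as pegaptanib's oligonucleotide. Chart its half-life in each serum over five or six runs to set limits, and overlap old and new lots before switching.

Next, write a short protocol fixing the folding step, concentrations, time points (from minutes onward), stop method and scanner settings. Decide in advance what triggers a repeat, such as a reference more than about 30% from its mean, saturated bands or loss in the buffer control. Have a colleague run it unaided, which exposes missing steps and gives you a backup.

The spreadsheet is fine if you make it a template with locked formulas and one background method. Use a fresh copy per run, linked to the raw scans. Send back a standard page with the gel, fit, uncertainty, reference result and half-life ratio to the reference for each serum, and report "longer than the last time point" when more than half survives.

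Finally, ask each group for length, modifications, label, concentration and expected stability. Label position matters because losing an end label can look like losing the whole aptamer. Agree now on a monthly batch date, a sample cap, consumable costs and credit, and leave yourself room for repeats.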